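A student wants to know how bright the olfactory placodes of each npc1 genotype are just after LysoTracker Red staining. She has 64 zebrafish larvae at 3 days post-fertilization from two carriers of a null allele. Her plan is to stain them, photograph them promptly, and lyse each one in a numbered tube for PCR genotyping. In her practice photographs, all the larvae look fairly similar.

**1. Does the similar appearance of the larvae call for a change of plan?**

No, it does not. Normal larvae take up the dye too, and freshly stained mutants are only slightly brighter. This becomes a problem when fluorescence is used to decide which living larvae are mutants. For that purpose, one leaves them in dye-free water for about two hours and keeps those whose placodes stay bright. This student gets every genotype from PCR, so similar brightness cannot put a larva in the wrong group. She should photograph promptly, because waiting would replace the initial signal she wants with a measure of retention.

**2. How should she collect the measurements?**

She should rinse the larvae twice in egg water, stain them in 1 µM LysoTracker Red for one hour in the dark, and rinse three times. Staggering small batches lets her photograph every larva after the same short delay. She then anesthetizes each batch in 0.16 mg/ml tricaine and images the paired placodes in front of the eyes, using fixed settings that do not saturate the camera. Each larva goes into a tube bearing its image number, and she genotypes all of them, whatever their brightness.

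**3. How should she analyze and interpret the data?**

Before looking at the genotypes, she should subtract background and average the two placodes to obtain one value per larva. She then groups the values by PCR result, expecting roughly 16 wild types, 32 heterozygotes and 16 mutants. She should plot the individual values and report differences between group means with confidence intervals, checking that staining batch does not explain them. A small difference with considerable overlap would be a valid answer to her question.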